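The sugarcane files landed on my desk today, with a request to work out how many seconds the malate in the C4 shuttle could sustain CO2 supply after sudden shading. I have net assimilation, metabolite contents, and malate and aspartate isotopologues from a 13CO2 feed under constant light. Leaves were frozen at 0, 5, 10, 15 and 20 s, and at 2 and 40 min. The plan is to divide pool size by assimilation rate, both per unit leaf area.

Any error in the pool goes straight into my answer, so that needs the most thought. I could use the labelled share at 40 min, but by then it probably includes malate that exchanges slowly and does no shuttling. That gives me only the largest plausible pool, and might double the apparent buffering time.

I need to know how much malate has labelled when just the fast pool is full. Aspartate can tell me, since it is made from the same oxaloacetate and has little inactive reserve. After checking that its unlabelled percentage (m0) heads towards zero in one phase, I'll regress malate m0 (%) on aspartate m0 (%), leaf by leaf, for 0–20 s. With intercept a, the active percentage is 100 − a, and buffering time is total malate × (100 − a)/100 divided by assimilation.

If active malate lags aspartate, I'll underestimate the time. Support for this approach is also mixed, and the late value may be nearly as good in these leaves. I'll calculate both times and show the regression's confidence interval beside them.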